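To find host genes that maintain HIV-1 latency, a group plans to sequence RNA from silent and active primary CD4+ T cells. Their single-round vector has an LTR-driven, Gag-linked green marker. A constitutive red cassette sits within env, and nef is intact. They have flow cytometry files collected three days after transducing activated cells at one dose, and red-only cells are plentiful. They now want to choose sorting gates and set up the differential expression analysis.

**1. What is the usual approach, and why could it mislead?**

Most people would sort red-only and double-positive cells and attribute the differences to latency. However, this cassette lies in the tat/rev intron, where it can sharply reduce both proteins despite intact exons. Scarce Tat weakens transcription, and scarce Rev limits export of the RNA encoding the green marker. The gene list could therefore describe cells silenced by a vector defect.

**2. What should change before sorting?**

Above all, the group should use a vector with the cassette downstream of the second tat and rev coding exons, near the env/nef junction, even though Nef is lost. Env should be disabled by a separate internal deletion, with the splice sites, Rev response element, polypurine tract, and 3′ LTR preserved. Nef loss may matter in primary cells, and any Nef-preserving alternative needs validation against its parent.

**3. How can they establish that the silent cells are worth sequencing?**

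The evidence covers few vectors and is mixed across laboratories, so they should test their own.

First, they should transfect each reporter alongside its unmodified parent and measure spliced tat/rev by RT-qPCR, normalized to gag. They should then measure tat and rev individually, since downstream insertion can also disturb their balance.

Second, they should infect at several doses and plot the active fraction, which is double-positive cells divided by all red cells, against total infection. Latency falls as inoculum rises, so constructs must be compared over overlapping ranges. Deming regression is appropriate because both axes contain error.

Third, they should follow the cultures beyond five days, because many cells that are silent on day three may simply be late.

Finally, they should supply Tat and Rev separately in trans. Tat should raise the active fraction and flatten its dose dependence, while Rev should mainly restore output after stimulation. Low tat/rev RNA with a weak response to ordinary stimulation suggests a defect. Rescue by an activator plus a histone deacetylase inhibitor does not validate the vector, since that combination can largely overcome Tat deficiency.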